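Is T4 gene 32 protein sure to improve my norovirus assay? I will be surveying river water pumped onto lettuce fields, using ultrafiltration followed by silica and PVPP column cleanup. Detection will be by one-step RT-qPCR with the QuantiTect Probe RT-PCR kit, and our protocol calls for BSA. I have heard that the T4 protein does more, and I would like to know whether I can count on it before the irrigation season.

**Best answer:** Yes, the effect is real, and it holds with your kit. Gene 32 protein (gp32) brings human and murine norovirus Ct down by several cycles in one or more ultrafiltration concentrates of untreated water, even after the cleanup you describe. BSA by itself buys no more than about a cycle. You cannot count on the same gain in your river, though, because results vary from lab to lab.

Start with gp32 at a final 25 ng/µL. You may keep non-acetylated BSA at 400 ng/µL alongside it. That recipe works, but it has not been shown to outperform gp32 alone. Don't swap in 1 M betaine or GC-RICH solution, since either can lose you positives.

One plate will tell you whether to continue:

1. Put equal amounts of target RNA into clean water and into a purified extract of your most troublesome river water.
2. Run both in triplicate in your normal BSA mix, with and without gp32.
3. Include unspiked extract to reveal native virus, and no-template wells to reveal contamination.
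4. Count it as a success if gp32 makes an undetected spike in the extract detectable, or brings its Ct forward by more than the replicates vary.

Whatever you find, run an RNA spike with each survey extract. When that spike is over roughly 2 cycles behind clean water, try diluting or cleaning the extract again, then rerun it. Virus seeded before extraction still comes up some 3 to 10 cycles late in many concentrates with both proteins present, and that figure includes extraction losses. If your seeded virus is late while the RNA spike is normal, examine the extraction.

Order a small tube now. If it passes, put it in every survey reaction, including the standards, so that a general boost cannot exaggerate your counts. If it fails, stay with your current mix.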